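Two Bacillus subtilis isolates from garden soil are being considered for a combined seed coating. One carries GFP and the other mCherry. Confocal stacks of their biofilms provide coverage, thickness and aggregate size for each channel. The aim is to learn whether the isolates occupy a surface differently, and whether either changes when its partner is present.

Any measured feature comes from a bacterium carrying a construct. For isolate i and construct c, write M(i,c) = P(i) + L(i,c), where P is the parental value and L is the change caused by labeling.

The observed difference is therefore P(A) − P(B) + L(A,green) − L(B,red). One assignment cannot separate these terms. L can depend on the isolate, so testing A says nothing certain about B, and averaging swapped colors need not cancel it. Growth and biomass do not measure arrangement, so they cannot supply L either.

It follows that we must build all four combinations and image each alone beside the parents. Use a common, spectrally separate counterstain, at least three independent experiments and at least five sites per sample. Calculate L = M − P, rejecting strains where its magnitude consistently exceeds replicate variation.

Mix passing strains 1:1, in both assignments if available, and compare them with their own monocultures at equal total inoculum. Without a passing pair, change constructs.

Evidence for such aggregation is limited and concerns Streptococcus mutans, so L may prove negligible here.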